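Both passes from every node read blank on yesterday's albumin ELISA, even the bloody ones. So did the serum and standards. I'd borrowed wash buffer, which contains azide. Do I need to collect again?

No, not if you have some of each sample left. Blank standards and serum mean the assay failed, and azide is the likely cause because it inhibits HRP, the enzyme in most ELISAs.

1. Make fresh wash buffer, using the kit's own or PBS with 0.05% Tween 20. Remake any diluent or working conjugate that contained the borrowed buffer, and flush the washer.
2. Add a little freshly diluted conjugate to TMB. It should turn blue within a minute or two. If it doesn't, try fresh TMB, then new conjugate.
3. Run a strip or two with only standards, a blank and diluted serum. If the curve returns, carry on. If it stays flat, look for an omitted or wrong antibody, or a coating problem.
4. Rerun the node samples on fresh wells at two or three tenfold dilutions, since the bloody passes will probably contain far more albumin. Keep them frozen until the test strip works.

If you used everything but still have the plate, wet and without acid stop added, try washing it thoroughly and repeating the conjugate and substrate steps. Treat any result as approximate. You would only need to collect again if there are no leftovers and that rescue fails or isn't precise enough.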